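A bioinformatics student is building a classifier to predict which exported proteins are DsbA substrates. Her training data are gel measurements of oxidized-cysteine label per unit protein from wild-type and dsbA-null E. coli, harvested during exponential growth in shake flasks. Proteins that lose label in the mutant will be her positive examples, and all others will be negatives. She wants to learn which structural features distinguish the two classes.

**1. Can she train on these classes as they stand?**

No, because the negatives may include real substrates. In aerated cells, some proteins gain disulfides without DsbA quickly enough to appear unaffected, even when both flasks receive identical aeration. Her classifier could end up learning which proteins resist background oxidation.

**2. What data should she request first?**

She needs both strains grown from dilute inocula in sealed screw-cap tubes containing no air space, plus an aerobic pair. Samples must enter cold trichloroacetic acid as soon as the caps come off. After labeling, she should normalize label and stain to abundant cytoplasmic proteins, then divide wild-type by mutant label per protein separately for each condition. Envelope proteins with conserved cysteine pairs that repeatedly reach 1.5-fold become provisional positives.

**3. How far can she trust the revised classes?**

Support for the approach comes from a single strain background, so she should verify that restricting oxygen deepens OmpA's label loss in her mutant. Missing spots may be degraded substrates and should stay out of the negatives. Her predictions will not establish which proteins require DsbA aerobically.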